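A band at about 100 nucleotides is just what you'd expect if a reverse transcriptase copied a 50-base template and jumped to a different 50-base one. But the enzyme can also jump into another copy of the first template, making products of similar length. Count the whole band and you overestimate the intended jump.

Now take a blot of macrophage-like cells infected with mycobacteria. The cell-death protein gasdermin D can yield two fragments of almost equal size, only one matching the pore-forming form. Different antibodies recognise both, so their agreement won't stop you overstating activation. On either gel, molecules that travel together get one name.

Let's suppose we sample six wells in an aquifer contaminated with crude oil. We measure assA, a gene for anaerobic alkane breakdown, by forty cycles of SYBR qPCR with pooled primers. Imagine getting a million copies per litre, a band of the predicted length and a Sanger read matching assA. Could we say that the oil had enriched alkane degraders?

Our band can have extra passengers too: unrelated genes picked up by the pooled primers, each adding fluorescence. The Sanger read reassures us much as the second antibody did, though it fails differently, by hiding many individually rare sequences. Both checks can pass when most distinct sequences aren't identifiable as assA. So our count may be inflated, and we can't call it conservative.

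A longer run can resolve the gasdermin pair, but our products may be equally long, so we must deep-sequence them. Include high, low and uncontaminated wells, since even uncontaminated groundwater can give apparent counts this large. Scale each count by its share of target reads, as a rough test, and see whether the contaminated wells still stand above background.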